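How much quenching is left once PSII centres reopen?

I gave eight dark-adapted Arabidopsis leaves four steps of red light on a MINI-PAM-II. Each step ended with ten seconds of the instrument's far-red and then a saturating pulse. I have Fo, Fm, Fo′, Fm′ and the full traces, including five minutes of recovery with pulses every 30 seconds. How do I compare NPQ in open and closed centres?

The usual approach compares Fo′ directly with Fo, but built-in far-red can brighten the measuring light and so inflate Fo′. If Fo′ reads 5% below Fo, a 2% inflation hides over a quarter of open-centre NPQ.

Calibrate first. At your experimental settings, toggle far-red on an inert fluorescent standard and calculate g = signal on / signal off. Check a non-fluorescent blank for additive offsets. Divide all readings taken under far-red by g.

Next, subtract a constant photosystem I signal from every reading, trying values around 30% of Fo if you cannot measure it. Then calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

Because NPQ can relax during reopening, cross-check using F′, the signal just before each pulse. For each leaf, regress Fm/F′ − 1 on Fm/Fm′ − 1, using only points with centres reopened and actinic light off. Each pair is nearly simultaneous, so relaxation cannot explain a lower open value. The slope should match your NPQopen/NPQclosed, and the intercept should approach Fm/Fo − 1.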